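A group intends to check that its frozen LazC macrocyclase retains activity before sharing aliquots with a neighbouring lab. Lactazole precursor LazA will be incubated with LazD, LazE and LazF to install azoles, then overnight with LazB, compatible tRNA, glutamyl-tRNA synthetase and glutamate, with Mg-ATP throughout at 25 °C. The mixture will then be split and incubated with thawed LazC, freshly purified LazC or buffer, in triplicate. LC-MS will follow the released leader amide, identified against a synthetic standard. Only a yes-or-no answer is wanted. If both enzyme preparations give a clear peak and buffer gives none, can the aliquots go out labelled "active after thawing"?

The leader amide is a direct product of the reaction of interest. LazC joins two dehydroalanines to form the central ring, and aromatization to the pyridine expels the leader with a C-terminal amide. Ordinary proteolysis by a contaminant would leave a carboxylic acid instead, which differs by about one dalton and is distinguishable by LC-MS against the synthetic standard. Any amide arising from spontaneous breakdown of the modified precursor, or from the upstream enzyme preparations, would also appear in the buffer arm, since all arms come from one mixture.

Substrate preparation is the more plausible weak point. Azole formation and dehydration are interdependent in this pathway, so staging the enzymes could leave some LazA incompletely modified. However, LazF remains present to eliminate the glutamate added by LazB, and the components for charging the tRNA are supplied. More decisively, a clear peak with fresh LazC shows that enough competent substrate formed. A failure upstream would leave both enzyme arms blank, so it could not produce the result described. The macrocycle might differ from mature lactazole at another residue, but its formation would still demonstrate LazC activity.

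An endpoint assay could also conceal partial loss of activity, because a weakened preparation may catch up with a fresh one given time. That would matter if the label promised a specific activity or equivalence to fresh enzyme. It promises only that the thawed protein works, so a time course would not change the decision.

With clear peaks from both preparations and none from buffer across the triplicates, the aliquots can go out labelled "active after thawing".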